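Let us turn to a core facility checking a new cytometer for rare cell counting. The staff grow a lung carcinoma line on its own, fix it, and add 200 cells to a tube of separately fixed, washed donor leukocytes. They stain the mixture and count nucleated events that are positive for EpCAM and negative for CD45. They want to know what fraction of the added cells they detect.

Before accepting that gate, ask whether these tumor cells could have acquired CD45. In a patient, living tumor cells are exposed to leukocytes and their vesicles, and some end up carrying the marker. The same can happen during hours of coculture. A CD45-negative gate then loses real tumor cells, and you would need a lineage cocktail, along with separate verification of lineage-positive candidates.

Here, however, the line grew alone, and both populations were fixed before they met. There was no period of living contact in which uptake could occur. CD45 therefore distinguishes the two cell types just as the staff expect, and their gate is the right one.

So proceed in the ordinary way. Gate single, nucleated cells, count those with EpCAM and without CD45, and subtract the background from a matching tube with no tumor cells added. Divide by 200 to obtain the recovery, and repeat with several tubes, since dispensing so few cells is imprecise. Report the answer as recovery of fixed control cells, which is what the facility set out to measure.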